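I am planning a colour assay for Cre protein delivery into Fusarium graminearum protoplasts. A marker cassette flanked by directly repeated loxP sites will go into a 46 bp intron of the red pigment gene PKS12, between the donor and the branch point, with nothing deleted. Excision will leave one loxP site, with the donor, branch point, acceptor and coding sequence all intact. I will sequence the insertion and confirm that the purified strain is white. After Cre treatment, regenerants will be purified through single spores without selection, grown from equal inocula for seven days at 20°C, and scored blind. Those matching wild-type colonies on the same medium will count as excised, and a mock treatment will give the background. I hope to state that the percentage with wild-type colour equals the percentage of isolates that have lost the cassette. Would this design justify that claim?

Your claim needs two things to hold: red isolates must have lost the cassette, and isolates that have lost it must be red. The first looks well protected. The starting strain will be confirmed white, the mock treatment measures spontaneous excision or stray wild-type cells, and single-spore purification removes mixtures of nuclei. Equal inocula and a common medium and temperature should handle most ordinary variation in pigment.

The second depends on an allele you have not yet seen. Excision leaves a 34 bp loxP site, taking the intron from 46 to at least 80 bp. That addition would be trivial in a long mammalian intron, but here it nearly doubles the distance between the splice sites, in an organism whose introns are mostly very short. The site also contains two 13 bp inverted repeats, which can form a hairpin in the RNA close to the donor and branch point. Fusarium does splice introns of 80 bp, so this one may work, but intact splice signals do not guarantee that it will work efficiently. Results differ between labs on whether a loxP site in a short fungal intron impairs the gene.

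Suppose it splices poorly. Retaining 80 bases would shift the reading frame, so only the correctly spliced fraction would make enzyme. A modest loss might leave the colour unchanged, whereas a larger one would give pink or white colonies after perfectly good excision. You would score those as failures and underestimate Cre delivery, possibly all the way to zero. Neither the mock nor sequencing the starting insertion would warn you, and the wild-type reference lacks the very sequence in question.

As it stands, then, I would not make the claim. First make a strain with the single loxP site, confirm it by sequencing, and grow it beside the wild type and the white parent under your scoring conditions. If it is reliably distinguishable from the parent, use it as your colour standard. Then check a sample of regenerants from every colour class, including white, by PCR. If colour and genotype agree, you can report the percentage as excision among the recovered isolates.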